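A large circular plasmid sits in the well of a pulsed-field gel until a nuclease opens it. It may then land on the band of a similarly sized linear plasmid, and the two are counted as one. Any separation undercounts things that travel together, so bands give only a minimum.

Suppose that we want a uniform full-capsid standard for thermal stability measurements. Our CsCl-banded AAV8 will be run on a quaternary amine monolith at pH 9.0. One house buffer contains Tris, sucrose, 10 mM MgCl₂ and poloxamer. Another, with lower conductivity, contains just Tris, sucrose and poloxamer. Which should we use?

Uniformity will again be judged by position, which unlike particles can share. The full peak corresponds to the gel band, and its hidden occupant is a capsid with its VP1 N-terminus exposed. These capsids band with normal ones in CsCl, are only slightly more deamidated, and appear less potent. In the second buffer they largely merge with the main peak, so our standard would be a mixture.

Choose the first buffer, because 10 mM MgCl₂ resolves them as a late peak in AAV8. Dilute the feed without magnesium, wash with complete buffer, and run a gradient to about 250 mM NaCl, holding magnesium constant. Collect the main full peak, leave out the late one, and neutralize promptly.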